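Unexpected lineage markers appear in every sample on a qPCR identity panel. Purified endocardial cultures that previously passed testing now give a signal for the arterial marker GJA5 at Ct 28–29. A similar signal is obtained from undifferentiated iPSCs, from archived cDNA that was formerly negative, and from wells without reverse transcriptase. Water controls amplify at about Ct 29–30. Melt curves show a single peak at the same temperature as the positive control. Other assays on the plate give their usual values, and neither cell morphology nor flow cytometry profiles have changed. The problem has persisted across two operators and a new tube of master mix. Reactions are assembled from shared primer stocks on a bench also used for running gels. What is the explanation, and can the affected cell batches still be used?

This is almost certainly contamination with GJA5 PCR product, probably carried from the gel bench into the shared primers. Signal in water and formerly negative cDNA places the problem in the assay, while the matching melt peak argues against primer dimers. Genomic DNA in the samples would not explain the water controls.

The batches can still be used for routine research, given their unchanged flow profiles and other markers. Record the GJA5 results as invalid, and do not subtract the background. If GJA5 is a formal release criterion, hold release until a clean repeat.

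Discard the GJA5 primer stocks and open water, and reconstitute new primers as small aliquots in a separate pre-PCR area, using dedicated pipettes and filter tips. Clean surfaces with fresh 10% bleach for ten minutes, then rinse, since ethanol does not destroy DNA. To confirm the source, keep one old aliquot and compare old and new primers in several water controls, handling the old tube last.

Once the blanks are negative and the positive control amplifies normally, retest using fresh cDNA, because the opened archive tubes may now be contaminated. If signal persists, use primers outside the old amplicon. A dUTP/UNG master mix helps prevent recurrence, but will not remove existing product made without dUTP.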